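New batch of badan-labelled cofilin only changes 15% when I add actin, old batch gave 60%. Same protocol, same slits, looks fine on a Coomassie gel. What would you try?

I'd check for leftover free badan first, since it adds constant background and is invisible with Coomassie. Image an unfixed, unstained SDS gel under UV, looking for fluorescence at the front. If it's there, desalt again.

Otherwise, work through these:

- The labelling ratio may differ. Compare the batches by absorbance or intact mass. Extra labels add background, so use less dye or time. If labelling is low, reduce the cofilin, remove the reductant and relabel.
- The actin or buffer may have changed. Check the pH and try fresh actin, alongside old cofilin if any remains.
- Some cofilin may be inactive. Spin out aggregates, then test cosedimentation with F-actin.

An actin titration also helps, as reaching 60% suggests weaker binding or poor actin, while a low plateau suggests unresponsive fluorescence. If nothing helps, label fresh cofilin with fresh dye.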